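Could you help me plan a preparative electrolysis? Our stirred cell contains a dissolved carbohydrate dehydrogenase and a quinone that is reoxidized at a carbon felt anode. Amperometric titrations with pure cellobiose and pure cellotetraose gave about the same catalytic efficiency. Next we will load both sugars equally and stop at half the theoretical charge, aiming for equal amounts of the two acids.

Charge counts electrons from both sugars together, so it cannot tell you which acid you made. Your titrations cannot settle that either, since a dehydrogenase may favor the longer chain in a mixture despite matching individual efficiencies. Support for this is limited to one enzyme, but a pilot will check yours.

1. Electrolyze the equimolar mixture in triplicate at the preparative potential and quinone concentration. Include single-sugar runs with matching enzyme per reducing end.
2. Withdraw aliquots at about a quarter, half and three quarters of the theoretical charge, and stop the enzyme immediately.
3. Quantify both sugars and both acids by calibrated hydrophilic interaction chromatography. Confirm that each sugar and its acid sum to the starting amount, since chain cleavage would also deplete cellotetraose.
4. Calculate f = acid/(acid + sugar) for each length, then selectivity as ln(1 − f4)/ln(1 − f2).

If selectivity stays near one, keep your plan. A value near three would give roughly twice as much long acid as short at your stopping point.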